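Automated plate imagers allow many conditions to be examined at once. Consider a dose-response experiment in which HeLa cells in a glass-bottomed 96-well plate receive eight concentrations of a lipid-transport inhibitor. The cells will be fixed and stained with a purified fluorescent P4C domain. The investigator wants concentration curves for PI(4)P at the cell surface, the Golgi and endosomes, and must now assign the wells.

Every well can supply all three curves. Allocating digitonin wells to the Golgi and saponin wells to the surface is an antibody requirement, which here wastes wells and forfeits within-cell comparisons. Fix with prewarmed 4% paraformaldehyde and 0.2% glutaraldehyde, quench, and chill the plate. Apply 500 nM recombinant probe with 0.5% saponin and 5% BSA for 45–60 minutes on ice, then wash cold and post-fix. Identify each compartment with its own marker. Because the evidence for simultaneous labelling is largely qualitative, include wells with selective PI4-kinase inhibitors to verify each pool.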